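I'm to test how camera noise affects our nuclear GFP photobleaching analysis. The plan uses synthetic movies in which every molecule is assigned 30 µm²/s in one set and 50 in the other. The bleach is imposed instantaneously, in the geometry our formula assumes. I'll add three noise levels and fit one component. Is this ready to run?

Fitting one rate to a whole population gives me pause, since a few dawdlers can pull it down. In real nuclei, a small slow pool would sit in the beam, bleach heavily and make an unchanged fast diffusion coefficient look lower. Findings on that pool are mixed, so with cells I would check for it.

But there have to be slow molecules for that to happen, and each movie contains exactly one mobility by construction. Nor can anything diffuse during a bleach that takes no time.

The plan is ready. I'll run the one-component fits and report their bias and scatter at each noise level.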